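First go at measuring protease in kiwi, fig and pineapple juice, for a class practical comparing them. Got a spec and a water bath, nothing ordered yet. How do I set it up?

Use azocasein, which works for all three fruits and gives an orange colour that increases with activity. Order that, phosphate buffer, cysteine, ready-made 10% TCA and 1 M NaOH. Buy fresh fruit, since canning and pasteurising destroy much or all of the activity.

Blend each fruit with an equal weight of cold 0.1 M phosphate, pH 6.5, filter and keep on ice. Dilute in the same buffer with 5 mM fresh cysteine, which keeps these enzymes active. Mix 0.25 mL of extract with 0.25 mL of 1% azocasein in buffer and incubate at 37 °C for 20 minutes. Add 0.5 mL of TCA, chill for 10 minutes and spin for 5 minutes in a microcentrifuge. Mix 0.6 mL of supernatant with 0.6 mL of NaOH and read at 440 nm. Without a centrifuge, scale up fourfold and filter. TCA and NaOH are corrosive, so use goggles and gloves.

Give each fruit a blank with TCA added before the extract, plus a boiled control. Before the class, try 1:5, 1:20 and 1:100 dilutions and pick one where halving the extract halves the signal. Compare blank-corrected absorbance per minute per gram of fruit, allowing for dilution. Figs vary a lot, so choose firm ones and include the skin.

For younger students, timing how quickly each juice clots milk is cheaper and avoids corrosives, though it is less quantitative.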